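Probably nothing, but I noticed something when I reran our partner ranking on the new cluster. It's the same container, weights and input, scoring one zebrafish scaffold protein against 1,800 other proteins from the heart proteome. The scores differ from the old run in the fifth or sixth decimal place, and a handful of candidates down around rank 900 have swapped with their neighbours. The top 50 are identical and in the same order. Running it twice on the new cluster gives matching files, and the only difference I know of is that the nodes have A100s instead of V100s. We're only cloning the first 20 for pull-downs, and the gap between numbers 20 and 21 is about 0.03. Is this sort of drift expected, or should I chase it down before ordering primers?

Yes, that drift is expected, and you can order the primers. The gap between numbers 20 and 21 is thousands of times larger than the score differences, so it has no bearing on which proteins you clone.

Even within the same container, the GPU libraries can choose different routines on an A100 and a V100, adding numbers in a different order or at slightly different precision. Floating-point rounding then changes the last few digits. Matching files on the new cluster show that the run is repeatable there, and the swaps around rank 900 are just near-ties. I'd keep both outputs, note the GPU type with each, and compare future reruns with a tolerance of about 0.0001 instead of requiring identical files.

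Your time is better spent on the primers. Check that each pair targets the isoform you actually scored and the correct paralogue, since zebrafish has many duplicated genes, and that the reading frame and stop codon suit your tag position.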